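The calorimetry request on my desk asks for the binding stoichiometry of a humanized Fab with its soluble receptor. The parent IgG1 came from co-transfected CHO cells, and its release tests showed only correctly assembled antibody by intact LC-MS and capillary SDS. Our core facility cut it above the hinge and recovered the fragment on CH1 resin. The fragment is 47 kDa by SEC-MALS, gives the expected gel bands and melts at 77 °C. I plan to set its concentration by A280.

Results like these come from a folded, disulfide-linked pair of roughly 25 kDa chains, at least one of which carries CH1. When cells secrete the fragment directly, that pair can be Fab or two Fd chains, since some humanized heavy chains get past BiP as homodimers even with light chain around. Resin binding, size, gels and melting would not distinguish them, and inactive dimer would distort my stoichiometry.

Here the cells made whole IgG, and its assembly was verified before cleavage. A full-length heavy-chain homodimer would have stood out at about 100 kDa against 150 kDa for the antibody. The protease simply released arms that were already correctly paired, so I have no reason to order further pairing tests.

I will dialyze Fab and receptor against the same buffer, measure both by A280 with their calculated extinction coefficients, and run the titration with a buffer control. After subtracting dilution heats, I will fit stoichiometry, affinity and enthalpy in the normal way, taking the measured protein concentration as the Fab concentration.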